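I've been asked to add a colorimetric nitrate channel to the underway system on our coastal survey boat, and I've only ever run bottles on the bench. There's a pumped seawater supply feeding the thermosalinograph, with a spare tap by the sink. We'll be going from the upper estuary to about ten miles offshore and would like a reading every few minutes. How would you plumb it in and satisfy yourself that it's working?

I'd run the spare tap into a small overflowing cup and let the analyser sip from that, which sheds bubbles and isolates it from pump pressure.

- Feed a 100 to 250 mL cup from below at 1 to 2 L/min through a valve, coarse strainer and opaque tubing. Check that the thermosalinograph keeps its flow.
- Use plastic parts, and check upstream for copper, its alloys or copper antifouling. Leached copper can suppress the colour and make nitrate read low.
- Draw through a 0.45 µm filter and short, narrow tubing. Carry plenty of spares, or use cross-flow filtration if the estuary is muddy.
- Secure the reagents, collect chemical waste and log against GPS time.

Flow injection with cadmium reduction comfortably gives a reading every few minutes. Vanadium avoids cadmium but needs heating and is slower. Both measure nitrate plus nitrite. Allow for dilution, as the upper estuary may reach hundreds of µM while offshore water falls below 1 µM.

To prove it works:

- Compare calibration slopes and blanks in fresh water, low-nutrient seawater and a 50:50 mix, since salinity affects both chemistry and optics.
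- Compare equal nitrate and nitrite standards to check reduction.
- Switch between low and high standards at the filter to measure lag and carryover.
- Run a blank and check standard hourly.
- Take 15 to 20 bottles across the gradient, aiming for agreement within about 5%. Include some overside to test the boat's pipework, especially in the saltier estuary, where copper can bias even a cadmium system that passes with clean standards.

On the first trip, plot nitrate against salinity going out and back. A loop often means that the lag correction is wrong.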